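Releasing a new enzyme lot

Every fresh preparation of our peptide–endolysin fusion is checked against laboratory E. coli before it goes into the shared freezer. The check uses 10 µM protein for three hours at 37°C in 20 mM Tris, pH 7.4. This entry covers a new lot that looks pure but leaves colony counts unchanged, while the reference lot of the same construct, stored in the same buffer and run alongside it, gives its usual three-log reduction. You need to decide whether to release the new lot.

Treat this as an ordinary failed lot check.

1. Record the reference result first. An untested fusion that fails in Tris at pH 7.4 needs trying across buffers, pH values and times, because the assay conditions may conceal its activity. Here the identical construct killed the same cells in the same run, so these conditions permit killing and no buffer survey is needed.
2. Check the protein concentration and your dilution arithmetic, because an underdosed tube can resemble a bad preparation.
3. Repeat the standard assay once with fresh aliquots of both lots and a storage-buffer control. Keep the buffer and timing unchanged, since the purpose is to exclude a handling mistake.
4. Neutralize before plating so that killing stops at three hours. Work out log10(control CFU/treated CFU) for each lot, which puts both on the same baseline.
5. Reject the new lot if it fails again while the reference works. Review the purification and storage records and prepare a replacement, because a clean gel band does not prove that a protein is functional.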